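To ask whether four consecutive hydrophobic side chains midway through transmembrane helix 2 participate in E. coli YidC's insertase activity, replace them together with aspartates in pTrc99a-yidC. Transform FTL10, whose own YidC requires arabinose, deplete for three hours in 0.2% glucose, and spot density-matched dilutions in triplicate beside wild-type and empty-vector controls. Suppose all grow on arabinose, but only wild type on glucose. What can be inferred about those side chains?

The obvious reading is that these side chains are needed for insertase activity, since the mutant fails where wild type rescues. However, four consecutive aspartates in the middle of a transmembrane helix carry a large energetic cost for entering the bilayer. Helix 2 will probably fail to insert properly, leaving YidC misfolded, wrongly oriented or degraded, whatever the original side chains did. Growth on arabinose shows only that the construct is tolerated when normal YidC is present. The result therefore shows that this segment cannot accept four aspartates, and leaves the side chains' role unresolved. To test that role, substitute alanine or leucine, singly and together, and confirm membrane abundance and topology.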